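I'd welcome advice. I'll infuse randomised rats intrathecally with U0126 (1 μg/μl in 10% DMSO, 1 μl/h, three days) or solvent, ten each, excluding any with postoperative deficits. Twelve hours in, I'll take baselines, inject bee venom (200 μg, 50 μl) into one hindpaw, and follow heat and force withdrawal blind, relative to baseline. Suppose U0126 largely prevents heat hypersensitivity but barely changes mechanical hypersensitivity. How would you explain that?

U0126 inhibits MEK1 and MEK2, preventing them from activating ERK. Given intrathecally, it reaches the dorsal horn and, to some extent, the nearby roots and sensory ganglia. Bee venom drives intense nociceptor firing and inflammation, which activate spinal ERK and increase the excitability of pain pathways. ERK contributes much more to this sensitisation than to ordinary withdrawal reflexes. Heat and mechanical hypersensitivity also use partly different afferents and spinal circuits, so they need not depend on it equally.

Could the infusion itself alter sensation or movement enough to create your pattern? Both groups receive the same DMSO, only about 2.4 μl of the neat solvent per day, diluted continuously into cerebrospinal fluid. Your baselines come twelve hours into the infusion, so any steady effect of drug or solvent on normal responses is already included, and you can see it by comparing the groups' baselines. Rats with postoperative deficits are excluded. General numbness or weakness would also be expected to blunt both tests, whereas these rats still withdraw from weak forces about as readily as the venom-injected controls. It is therefore not a convincing explanation.

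I would take the result at face value: spinal MEK–ERK signalling is needed for most of the heat hypersensitivity that develops after bee venom, while mechanical hypersensitivity can develop largely unhindered under the same inhibition. A plausible mechanism is that input from heat-sensitive, largely TRPV1-expressing C fibres is amplified through an ERK-dependent step. Mechanical input, including that carried by A fibres, could be amplified by other routes, such as reduced spinal inhibition, other kinases or descending facilitation, although your experiment doesn't identify which.

Because the drug is present before the venom, describe the effect as prevention of heat hypersensitivity at this dose. Show both time courses with the treatment differences and their confidence intervals, so that readers can see how clearly the two modalities separate.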